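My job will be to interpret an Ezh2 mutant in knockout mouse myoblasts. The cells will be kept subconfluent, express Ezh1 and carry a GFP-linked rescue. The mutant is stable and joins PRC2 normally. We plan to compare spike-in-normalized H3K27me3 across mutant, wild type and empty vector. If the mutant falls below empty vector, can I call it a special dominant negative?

That would assume my reference contributes nothing extra. If it does contribute, differences shrink, and can even change sign. Bare steel can reduce recoverable virus so well that a working antiviral coating looks no better, or worse.

My equivalent of steel is the unrescued knockout, where EZH1 may use the abandoned PRC2 subunits. Any inactive protein that displaced it would score negative, and I would be claiming special powers for an ordinary dead enzyme.

In human leukemia cells, EZH1 goes up on knockout and down on rescue, active or not, so empty vector apparently carries its own compensation. I can only suspect this in myoblasts. I'll blot EZH1 in each arm and set 0% with a catalytically dead rescue, matched for expression and assembly. I'll pursue special interference only if the mutant falls reproducibly below that.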